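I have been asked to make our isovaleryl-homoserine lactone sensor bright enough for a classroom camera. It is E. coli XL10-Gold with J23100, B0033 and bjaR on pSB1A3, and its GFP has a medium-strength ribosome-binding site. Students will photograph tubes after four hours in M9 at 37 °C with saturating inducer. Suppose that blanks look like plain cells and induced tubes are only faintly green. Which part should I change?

The usual way to get more fluorescence is to express more reporter. Is there any reason to work on the activator first? There would be if bjaR sat behind B0034 with an ATG start. At that strength BjaR fires its promoter without inducer, and cutting its translation gives both a cleaner blank and a brighter positive.

But this plasmid already has B0033, so that gain is already in hand. Going weaker still, to the level of an ACG start behind B0034, would leave the output somewhat lower and demand more inducer. Its advantage is lower background, which I don't need. Returning to strong BjaR translation would cost brightness and add leak. S107R offers nothing here either, because it shifts sensitivity and the students will be using a saturating dose.

That leaves the reporter, whose ribosome-binding site has room to improve. I will photograph induced and blank tubes at the same exposure, since stronger GFP translation can lift both. The bjaR cassette stays as it is, and I will put B0034 in front of GFP.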